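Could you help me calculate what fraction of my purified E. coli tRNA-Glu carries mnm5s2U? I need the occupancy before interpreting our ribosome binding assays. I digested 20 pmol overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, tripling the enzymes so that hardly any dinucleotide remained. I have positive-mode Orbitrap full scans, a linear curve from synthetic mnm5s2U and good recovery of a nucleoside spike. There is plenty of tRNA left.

The tripled enzyme dose is what catches my attention. Cleaving the resistant dinucleotide apparently also yields an unidentified product 154 Da heavier than mnm5s2U, so the free peak alone could make fully modified tRNA look partly modified. Your spike never had to be cut out of RNA and cannot test this.

1. Search the entire run at m/z 458.1 ±0.2, then narrow the window around the measured mass. Also extract 304.096 for the nucleoside and 610.121 for the dinucleotide.

2. Verify candidates by isotope pattern, modified-base fragments and absence from an enzyme-only blank.

3. Divide each form's area by its own response factor, add the amounts, and divide by the moles of tRNA injected. Your curve calibrates only the free form, so assuming equal responses makes the occupancy semiquantitative.

4. Redigest at several doses and times to see whether the total holds steady, ideally including a known amount of modified oligonucleotide.

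The evidence is qualitative and supports no fixed correction. If the extra forms are negligible, use your curve. If they are substantial and uncalibrated, carry only a minimum occupancy into the binding analysis.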